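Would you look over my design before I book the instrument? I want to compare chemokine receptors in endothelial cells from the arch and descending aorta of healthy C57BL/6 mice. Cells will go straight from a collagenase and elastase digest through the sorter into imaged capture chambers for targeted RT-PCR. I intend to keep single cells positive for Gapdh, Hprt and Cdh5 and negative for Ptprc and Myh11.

Your requirement that aortic cells be Myh11-negative is what catches my eye. With this assay, freshly isolated mouse aortic endothelium carries Myh11 throughout, far below smooth muscle levels, so you would throw away the population you want. Where the transcript comes from hasn't been resolved, and a trace alone doesn't demonstrate a doublet.

Keep your other criteria, use intron-spanning primers, and reserve chambers for smooth muscle from each digest. Display Myh11 threshold cycles (Ct) for both cell types side by side. Treat overlapping candidates as ambiguous.

If the weak signals stand clearly apart, try the point halfway between the two medians as a provisional limit, making sure it falls in the gap. Admit Cdh5-positive cells with a higher Myh11 Ct, meaning less transcript, or none detected. Exclude cells strong for both lineages. Vary the limit by one or two cycles and disclose any regional difference that depends on it.

Finally, add endothelial Gpr116 and Eltd1, plus Lgr6 and Mrgprf, which your muscle cells should express. Compare the regions once the retained cells show the former pair with the latter low or absent.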